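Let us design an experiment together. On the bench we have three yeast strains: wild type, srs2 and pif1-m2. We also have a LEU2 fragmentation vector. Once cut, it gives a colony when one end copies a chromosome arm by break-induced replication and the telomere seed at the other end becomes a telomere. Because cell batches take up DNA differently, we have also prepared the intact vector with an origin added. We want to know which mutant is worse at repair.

You would probably divide by the colonies from that intact vector. It needs no repair, so why should genotype matter? Yet a circle that keeps its telomere seed can work in wild type and srs2 and give nothing in pif1-m2. Pif1 acts on telomeric DNA, so the repeats may stop the plasmid from becoming established or maintained. That explanation is untested, and the observation rests on one vector in S288C, so try both kinds of circle yourselves.

Think about the arithmetic. You cannot divide by zero, and if the denominator is merely halved, the mutant looks twice as good at repair as it is.

So we take an ordinary LEU2 CEN/ARS plasmid with no telomeric repeats. From each batch of cells, one portion gets 100 ng of it and another gets 100 ng of cut vector. We correct for the fractions plated, divide cut-vector colonies by plasmid colonies, and run at least three independent experiments.

All three strains get this control, including wild type. A plasmid that transforms better lowers every ratio, so mixing controls can manufacture a difference.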